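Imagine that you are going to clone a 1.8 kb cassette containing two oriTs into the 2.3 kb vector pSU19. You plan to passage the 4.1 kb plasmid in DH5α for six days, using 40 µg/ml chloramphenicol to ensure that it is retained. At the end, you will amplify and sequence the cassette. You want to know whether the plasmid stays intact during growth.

When a paired-oriT pSU19 plasmid enlarges under chloramphenicol, the added DNA lies in the vector, and the cassette keeps its size. The host's IS10 element repeatedly enters the same position, 53 bp upstream of the cat coding sequence, adding 1.3 kb.

**Question 1. Would the planned test reveal this change, and what would?**

It would not, because the cassette's PCR product excludes the affected site. Instead, miniprep the culture, cut the cassette out, and run the digest next to identically cut starting DNA. An intact plasmid gives bands of 1.8 and 2.3 kb. An enlarged one still gives the 1.8 kb band, but its backbone runs at around 3.5 kb, and a mixed culture gives all three. To confirm IS10, sequence upstream of cat and look for the element between 9 bp direct repeats.

**Question 2. Which change to the plan does most to keep the plasmid intact?**

Reduce chloramphenicol to 10 µg/ml, both on the cloning plates and in every passage. The strong selection intended to protect the plasmid is what drives the enlarged form to accumulate, possibly because an IS10 promoter improves resistance, although that mechanism is unproven. A plasmid that gains IS10 at 40 µg/ml can hold its size for about a week at 10 µg/ml. Compromising at 25 µg/ml is unreliable, because insertion happens there too.

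**Question 3. Suppose that a digest on day four shows the larger backbone. What should you do?**

Set that culture aside and confirm the insertion by sequencing. The first thing to try is beginning again from a clone that shows only the 1.8 and 2.3 kb bands, so freeze such a clone before passaging starts. Grow it at 10 µg/ml, repeat the digests, and call the plasmid stable when both fragments still match the starting DNA on day six.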